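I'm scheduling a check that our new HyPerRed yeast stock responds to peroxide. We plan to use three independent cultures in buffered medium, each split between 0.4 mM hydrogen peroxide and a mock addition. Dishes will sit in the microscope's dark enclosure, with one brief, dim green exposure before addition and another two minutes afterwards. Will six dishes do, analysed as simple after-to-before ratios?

Following a single fluorescence intensity over time always raises the question of whether the procedure wears out the probe, since lost probe reads as lost analyte. For HyPerRed, that takes a substantial light dose. Minutes of continuous blue light bleach it enough to make traces fall while peroxide rises, and those experiments need matching runs of the insensitive C199S variant at every intensity.

Your stimulus is chemical, however, and your cells see just two faint exposures. Added peroxide under minimal illumination is exactly the condition in which a working sensor brightens, so there are no bleaching runs to schedule.

Go ahead with six dishes. Calculate each cell's after-to-before ratio, average within each dish, and compare peroxide with mock for each culture, treating the three cultures as your replicates.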